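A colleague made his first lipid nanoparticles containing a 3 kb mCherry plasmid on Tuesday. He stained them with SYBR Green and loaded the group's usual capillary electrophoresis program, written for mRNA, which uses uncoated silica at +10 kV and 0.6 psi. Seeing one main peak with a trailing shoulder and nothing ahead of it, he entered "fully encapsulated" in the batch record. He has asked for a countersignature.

I would not sign yet, because a poorly loaded batch could give the same trace. The program separates free mRNA, but free plasmid travels with the stained particles. He has not run a test that could reveal it.

He should repeat the measurement with electroosmotic flow suppressed and the polarity reversed. Replace the NaOH rinse with one minute of dynamic neutral coating solution, fill with 25 mM Tris at pH 8.0 containing 1:10,000 SYBR Green, and apply −10 kV with 0.6 psi forward pressure. In a 50 µm, 40 cm capillary read at 30 cm, unpackaged plasmid should appear around 2–3 minutes, before the particles begin at about 4 minutes.

These conditions have had little validation, so he should check that added plasmid raises the early peak proportionally. He can then measure intact and propanol-disrupted aliquots against matrix-matched standards, correct for dilution, and divide free concentration by total. Even if no early peak appears, the record should say only that free DNA is below a detection limit he has established.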